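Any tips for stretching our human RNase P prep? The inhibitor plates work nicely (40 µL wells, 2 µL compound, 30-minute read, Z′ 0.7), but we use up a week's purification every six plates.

I'd start with half the enzyme and a 60-minute read, which should give about the same signal and twelve plates per prep. With a Z′ of 0.7, you have some room to experiment.

1. Test full, half and quarter enzyme on part of a plate, following the reaction for two hours. Choose the lowest amount that stays linear with Z′ above about 0.6, and seal the plate against evaporation.
2. Drop to 20 µL in low-volume plates for another twofold saving. Use 1 µL of compound to keep the solvent unchanged, or 2 µL of a twofold aqueous dilution if it stays soluble.
3. Cut the dead volume. A trough can waste a millilitre or more, so dispense from strip tubes or with a repeater, and run plates in batches.
4. Protect the dilute enzyme with 0.01% Tween-20 or 0.1 mg/mL RNase-free BSA if you don't already, since losses to plastic grow as you dilute. Freeze the concentrate in single-use aliquots.

The first two together could give you about 24 plates per prep. If the enzyme fades during longer reads, keep 30 minutes and rely on the smaller wells. Before switching, rerun a plate with known inhibitors to check that their potencies hold.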